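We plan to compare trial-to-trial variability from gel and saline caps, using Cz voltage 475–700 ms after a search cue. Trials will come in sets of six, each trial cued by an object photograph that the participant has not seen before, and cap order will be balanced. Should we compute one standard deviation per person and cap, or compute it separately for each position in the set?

Pooling can disguise a systematic trend as noise, so it matters whether the response changes along a set. When one photograph cues successive searches, your window can contain a frontocentral negative slow wave that weakens each time. Voltage then drifts upwards, mimicking a growing late positive component and inflating the pooled spread.

That trend requires the target to repeat, and yours never does. The sixth cue is as much a first presentation as the opening one, so splitting by position has no repetition effect to remove.

Take your first option. Baseline and reject artefacts identically for both caps, calculate each trial's mean voltage, and compare the pooled standard deviations within participants.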